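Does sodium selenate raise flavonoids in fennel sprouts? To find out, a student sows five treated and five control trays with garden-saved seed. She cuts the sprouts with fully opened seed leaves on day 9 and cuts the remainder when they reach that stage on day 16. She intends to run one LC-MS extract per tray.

**1. Does equal stage make her cuttings equivalent?**

No. Early and late sprouts may differ chemically more than treated and control sprouts do, and may respond differently. Evidence is thin and comes from melon, so she should compare her own cuttings.

**2. How could one extract mislead her?**

It could dilute a response confined to one cutting, or create one if selenate merely delays sprouting.

**3. What should she do?**

She should weigh and extract each cutting separately, fit treatment, cutting and their interaction with a random tray effect, and compare treatments within cuttings.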